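Anyone making protein in baker's yeast might expect a promoter that is strong on ethanol to be strong whenever ethanol is the food. But ADH2 is weak when minimal-medium cultures finish their glucose and turn to the ethanol they have made, possibly because little protein synthesis is available by then.

Purified insulin-producing rat cells are also sensitive to what came before. Glucocorticoids make them divide if added in the first three days of serum-free culture, but can fail when first added near the end of the week, for unknown reasons. In neither case do the test conditions alone determine the response.

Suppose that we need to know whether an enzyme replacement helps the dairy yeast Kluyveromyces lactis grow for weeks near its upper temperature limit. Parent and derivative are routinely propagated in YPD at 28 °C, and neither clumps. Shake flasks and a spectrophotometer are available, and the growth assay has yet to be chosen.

Any such assay starts with cells shaped by another environment, whose influence may outlast the move. Propagation at 28 °C takes the place of the glucose phase or the days without serum. In S. cerevisiae, a heat benefit can be missed for the first day or two, possibly because cool-made cell material supports both strains. For K. lactis this is only a suspicion, but a single batch could wrongly dismiss the replacement. Unlike the rat cells, these cultures should be judged late, after repeated growth in the heat.

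1. Find a temperature that impairs the parent without stopping it, and hold it within 0.5 °C.
2. Start five independent lineages per strain there at OD600 0.1.
3. Every 24 hours, record density and restart at 0.1 in fresh medium.
4. Plot about seven passages, adding more while densities drift. If the suspicion is right, any benefit should be clearer after the earliest passages.
5. Once growth is stable, compare lineage means for the last three passages by Welch's t-test.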